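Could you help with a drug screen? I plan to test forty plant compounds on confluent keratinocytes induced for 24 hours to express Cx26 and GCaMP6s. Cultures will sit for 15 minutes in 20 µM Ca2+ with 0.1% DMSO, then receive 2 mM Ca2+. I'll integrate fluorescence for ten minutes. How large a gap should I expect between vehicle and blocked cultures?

Your score includes everything the cell does after ions enter. When a readout depends on that response, a pretreatment that favours entry can still shrink the signal by weakening what follows.

Here the pretreatment is low Ca2+, and what follows is a broad wave, peaking 2–3 minutes after add-back and supplying most of the area. It may be amplification by internal stores. At 20 µM it can vanish, leaving only the brief initial spike, so expect a narrow gap in which partial inhibitors could be missed.

Choose the starting concentration to preserve that wave, even if less Ca2+ would open more channels. Equilibrate in 60 µM for 15 minutes at room temperature. Before screening, confirm that vehicle cultures show both phases and separate clearly from cultures given 100 µM flufenamic acid.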